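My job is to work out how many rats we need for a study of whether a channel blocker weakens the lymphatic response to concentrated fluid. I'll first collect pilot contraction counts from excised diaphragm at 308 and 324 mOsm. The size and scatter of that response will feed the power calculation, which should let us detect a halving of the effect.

My animal estimate depends on the pilot measuring an osmotic response. Sorbitol would spoil that, because it slows these lymphatics even at constant osmolarity. Sample size scales with the inverse square of the effect, so an inflated effect would leave us badly underpowered.

I'll therefore use mannitol, with salts and glucose fixed. Since 23 mM glucose slows mouse popliteal vessels, and 16.5 mM is unverified in diaphragm, I'll first compare 16.5 with about 5 mM. Suppression would mean lowering it, rebalancing and revalidating. Otherwise, my base is (in mM) 119 NaCl, 5 KCl, 25 HEPES, 2 CaCl2, 2 MgCl2 and 16.5 glucose, at pH 7.4 and 37°C.

Each specimen gets five baseline minutes with 16.5 mM mannitol, then 33 mM, while time-matched controls stay at 16.5. I'll check both baths by osmometer and cap total mannitol exposure at about 20 minutes, since limited bench experience suggests inconsistent rates afterward.

I'll calculate animal numbers from half the control-corrected mannitol response and its between-rat standard deviation.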